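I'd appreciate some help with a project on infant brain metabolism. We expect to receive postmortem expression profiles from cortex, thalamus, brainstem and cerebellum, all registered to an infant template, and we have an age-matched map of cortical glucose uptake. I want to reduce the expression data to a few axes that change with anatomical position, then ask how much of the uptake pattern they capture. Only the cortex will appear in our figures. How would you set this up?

Build the axes twice, once from every structure and once from cortex alone, and compare them on your uptake map. Cortical figures do not require a cortical fit, and the samples you include change the gene weights.

In the adult human Allen atlas, whole-brain partial least squares (PLS) gradients outperform cortex-only ones for cortical aerobic glycolysis, myelination and the first principal component of expression. Discarding your other tissue at the outset could therefore cost you explanatory power. However, that advantage is not established in infants, which is why you need both versions.

Process the two sample sets identically. Run three-component PLS on each, entering expression as the predictors and the three template coordinates as the responses. Calculate expression scores for every sample in each model, and only afterward remove the noncortical scores from the larger one. Interpolate onto the infant cortical surface, and average scores and uptake within one shared parcellation. Finally, regress uptake on each trio of gradients.

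Make your figures from the trio that captures more of the variance in uptake.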